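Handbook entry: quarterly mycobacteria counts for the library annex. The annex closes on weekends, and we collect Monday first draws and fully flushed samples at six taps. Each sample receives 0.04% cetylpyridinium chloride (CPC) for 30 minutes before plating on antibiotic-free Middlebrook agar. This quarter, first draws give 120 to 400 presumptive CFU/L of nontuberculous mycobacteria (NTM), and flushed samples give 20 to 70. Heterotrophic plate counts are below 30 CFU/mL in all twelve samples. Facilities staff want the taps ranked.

Rank these taps by their plate counts in the usual way.

1. Read the heterotrophic counts first. CPC only thins out competing bacteria, so in water carrying thousands per milliliter, the survivors can make up most of the colonies on antibiotic-free agar. Every sample here, including the first draws, is below 30 CFU/mL. The weekend closure has not produced the background that causes that failure.
2. Use plates bearing 1 to 300 colonies, because crowded plates are hard to count reliably.
3. Divide the colonies by the liters of original water represented on the plate. This puts all taps on the same CFU/L scale.
4. Complete the routine colony confirmation. In treated water this clean, most colonies are usually NTM, so there is no reason to add extra picks, a second medium or another sampling visit.
5. List the taps from highest to lowest, keeping first draws and flushed samples apart because they represent different water. Send the list to facilities, labeled as presumptive NTM, with the heterotrophic counts alongside.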